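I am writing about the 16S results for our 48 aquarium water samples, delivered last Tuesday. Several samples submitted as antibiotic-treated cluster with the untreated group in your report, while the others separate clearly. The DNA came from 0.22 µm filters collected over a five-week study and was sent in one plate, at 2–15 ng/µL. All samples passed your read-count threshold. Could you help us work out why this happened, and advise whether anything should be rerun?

The first thing to check is when those samples were collected relative to dosing. Over five weeks, water taken before treatment, early in it, or after water changes could reasonably resemble untreated water. At low doses, a shift can take around two weeks to become clear, and it can fade within a week of switching to clean water, even while the fish's skin communities remain altered. It may last longer with therapeutic doses or little water exchange.

Please compare their dates and tanks with your dosing records, and compare each sample with untreated tanks from the same day, since those drift too. If the affected samples fall early or after dosing ended, timing is the likely explanation, whereas one consistently unaffected tank suggests a missed dose or drug removal, for example by activated carbon.

The next possibility is a sample mix-up or carryover between wells. Mark the affected samples on the plate map and check it against the submission sheet. A shifted row, or a sample closely matching a different tank, suggests mislabelling, while a mixture of neighbouring profiles suggests carryover. Passing the read threshold excludes neither.

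Your DNA concentrations are normally adequate, so background contamination is less likely, unless these are the weakest samples and resemble the blanks.

I would rerun nothing if the records explain the pattern, and report exposure history and detectable change separately. Otherwise, resequence the affected samples from the original DNA tubes, with two clearly separated samples from each group and a blank. A changed result points to plating or library preparation. An unchanged result points to biology or an earlier error, which extracting spare filters could help distinguish. Please avoid relabelling or excluding samples on clustering alone.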